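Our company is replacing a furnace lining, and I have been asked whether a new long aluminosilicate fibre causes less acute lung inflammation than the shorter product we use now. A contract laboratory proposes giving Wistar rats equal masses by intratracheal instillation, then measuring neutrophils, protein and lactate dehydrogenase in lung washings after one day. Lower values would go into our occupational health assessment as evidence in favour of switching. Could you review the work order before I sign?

Amend the order so that each group includes rats whose lungs go to a pathologist unwashed, on the same day and after the same dose. All three proposed measurements depend on what the fluid brings out. A long mineral fibre can produce dense, congested lesions that may contribute little to the wash, so the replacement could look better while doing more harm. Protein and lactate dehydrogenase can miss that damage too.

Ask the contractor for the following.

1. They should allocate animals to washing or pathology before treatment, adding vehicle and known short and long fibres as controls.
2. They should give the number of fibres delivered. This is the instilled mass over the mean mass of one fibre, obtained from density × π × diameter² × length / 4.
3. They should perform three cold saline washes at their standard rat volume, as the 0.8 mL used for mice is too small. Request recovered volumes and absolute granulocytes, meaning total cells times the granulocyte share.
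4. They should fix the remaining lungs by instilling 10% formalin, embed the lobes flat and prepare 4 μm haematoxylin and eosin sections. Insist on all lobes so that focal damage is found.
5. The pathologist should grade anonymised slides by criteria fixed in advance, covering infiltrates, early granulomas and interstitial thickening, including around small airways and vessels.

Write the acceptance rule in now: the new fibre counts as less inflammatory only if washings and tissue both say so. Fewer neutrophils alongside severe lesions probably means an underestimate, and the report should show both and leave the comparison open. A long control detected only by the pathologist also undermines the wash comparison. Ask about low recovery in such groups, although ordinary volumes do not exclude trapped cells.

This concern rests on limited mouse evidence with an unconfirmed mechanism. Your slides will test it in rats, and no correction factor is justified. Assess biopersistence and workplace exposure separately before claiming long-term safety.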